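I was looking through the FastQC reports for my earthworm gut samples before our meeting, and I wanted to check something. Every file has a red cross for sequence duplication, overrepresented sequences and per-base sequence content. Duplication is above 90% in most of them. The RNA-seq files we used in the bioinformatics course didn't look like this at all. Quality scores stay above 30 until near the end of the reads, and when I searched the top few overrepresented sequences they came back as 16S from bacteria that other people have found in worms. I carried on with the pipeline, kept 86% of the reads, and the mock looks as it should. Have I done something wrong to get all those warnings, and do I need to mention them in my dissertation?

No, you've done nothing wrong. FastQC expects randomly fragmented, diverse libraries, so 16S amplicons routinely trigger all three warnings:

1. Duplication is high because you sequenced one short region many times. Don't remove duplicates, as they carry your abundance information.
2. The overrepresented sequences are your most abundant bacteria, as your search showed.
3. Base content is uneven because the reads all start at the same position in a conserved gene.

Your quality scores, 86% retention and accurate mock are the checks that matter, and all look good.

One sentence in your methods is plenty: "Read quality was assessed with FastQC; duplication, overrepresentation and base composition flags were as expected for amplicon libraries." Report the retention and mock results too, and carry on.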